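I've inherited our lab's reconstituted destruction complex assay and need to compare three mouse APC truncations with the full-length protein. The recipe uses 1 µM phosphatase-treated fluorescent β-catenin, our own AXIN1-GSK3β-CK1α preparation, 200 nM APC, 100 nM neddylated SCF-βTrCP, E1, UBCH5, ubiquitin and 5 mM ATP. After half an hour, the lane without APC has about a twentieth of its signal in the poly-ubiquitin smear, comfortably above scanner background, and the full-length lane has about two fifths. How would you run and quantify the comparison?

Keep your recipe. These assays run into trouble when the AXIN1-kinase complex pushes much of the β-catenin into the smear by itself, leaving APC little to add. The remedy then is a partially inhibitory dose of CHIR-99021 in each tube. Your baseline is just a twentieth, and full-length APC raises it about eightfold without exhausting substrate, so you can go straight to the comparison.

1. Prepare one master mix with your usual amount of kinase complex. Divide it among full-length APC, the three truncations and a tube receiving only APC storage buffer. Hold every APC protein at 200 nM.

2. Assemble a separate negative control that lacks the AXIN1-kinase complex.

3. Start with 5 mM ATP, and withdraw aliquots into SDS sample buffer at 30 and 60 minutes.

4. Run the gel and scan the label on β-catenin. Avoid quantifying ubiquitin itself, because unattached chains and ubiquitylated APC contribute to that signal.

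5. Draw a common cutoff immediately above the mono- and di-ubiquitylated bands. Divide the signal above it by the lane total to obtain f. Active APC spreads shorter chains over more molecules, so measuring only the top of the smear could undervalue it.

6. Express each truncation at 30 minutes as [f(truncation) − f(buffer)]/[f(full length) − f(buffer)]. Zero means no stimulation, and one means full activity.

7. Perform the experiment three times independently, with both references each time. Call truncations tied when their difference is within the scatter.

8. Blot for the phosphodegron to see that phosphorylation parallels the smear, and make sure the later aliquots support the same order.

Recheck the two references whenever you change kinase preparations, since a more active batch could raise the baseline. Any truncation that looks normal will still need testing in cells before you call it fully functional.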